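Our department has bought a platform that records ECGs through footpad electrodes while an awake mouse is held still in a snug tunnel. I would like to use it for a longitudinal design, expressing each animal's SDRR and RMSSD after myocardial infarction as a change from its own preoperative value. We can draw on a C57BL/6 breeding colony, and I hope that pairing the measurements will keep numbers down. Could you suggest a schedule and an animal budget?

Settle the strain before the schedule. Your tunnel is still a restraint, and restrained C57BL/6 mice generally have very little variability to lose. Pairing reduces noise between animals, but it cannot enlarge a change that is almost absent. F1 hybrids of C57BL/6 and 129 start about three to four times higher, then decline by roughly 60–80% after infarction to much the same final level.

1. Buy B6129SF1/J or an equivalent F1, using males and females between three and six months of age. Pure 129 mice also have high variability, but their infarcts tend to rupture.

2. Test the choice on the new platform, because reports from different laboratories conflict. After your intended acclimatisation, collect ten minutes from the hybrids and a few colony mice. Look for a severalfold separation, and reconsider before operating if it is missing.

3. Take recordings before and ten minutes after an intraperitoneal dose of 0.5 mg/kg atropine with 1 mg/kg propranolol. Loss of the separation supports an autonomic origin. RMSSD will roughly halve in either strain, so that response alone is insufficient.

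4. Set the survivor target from the pilot spread, repeating some baselines to estimate variation within animals. Plan for a fall below 60%, since the expected effect is extrapolated to commercial hybrids with sham controls.

5. Budget for losing around half of the infarcted animals. Multiply the male target by 2.5 and the female target by two, then refine those factors with experience.

6. Keep a sham arm, since surgery and repeated handling can also shift values from baseline. Compare changes between arms on days 3, 7, 14 and 28. Leave out day 1, when surgery and buprenorphine confound the signal and RR intervals run about 15–20% longer.

7. Interpret the platform's heart rate cautiously. A chronically infarcted heart beats more slowly on its own, which may cancel out sympathetic acceleration.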